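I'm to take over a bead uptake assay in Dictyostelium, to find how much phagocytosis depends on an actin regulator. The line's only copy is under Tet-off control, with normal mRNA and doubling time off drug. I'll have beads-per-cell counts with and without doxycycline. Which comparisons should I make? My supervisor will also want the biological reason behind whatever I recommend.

I need the parent and a native-promoter add-back in both conditions, since a drug comparison misses any pre-existing defect. That happens with Candida ARF2 despite normal mRNA and growth, though it isn't established in amoebae. There, the regulated allele supplies too little function. Why is unsettled. Lost native regulation is possible, as is the missing second allele, though normal mRNA argues against that. The add-back restores both, so can't separate them. If untreated uptake matches wild type, I'll use it. An unrescued gap means checking constructs. A rescued gap counts toward the gene's role, and I'll report both conditions against wild type.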